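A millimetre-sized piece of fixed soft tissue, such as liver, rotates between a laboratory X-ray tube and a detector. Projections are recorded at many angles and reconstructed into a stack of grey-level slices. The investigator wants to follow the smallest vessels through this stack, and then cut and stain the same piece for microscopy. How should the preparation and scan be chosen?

Pilot unstained paraffin under the best conditions you can manage, and let that result decide the preparation. Those conditions follow from how the image forms.

A boundary is visible when its signal exceeds the noise. Protein has a density near 1.35 g/cm³ and wax near 0.90, leaving a step of only about 0.45. Laboratory tubes supply few photons, so a routine short scan buries this step, and many hours are needed. Long scans drift, so they need drift correction. Boundaries also refract X-rays, which phase retrieval exploits to improve contrast-to-noise.

By similar triangles, voxel size = effective detector pixel size × R1/(R1 + R2), with R1 the source-to-sample distance and R2 the sample-to-detector distance. A narrow core can sit close to the source, helping to put several voxels across a sinusoid.

Together these measures can reveal cells. Yet outcomes differ among laboratories, and liver may stay indistinct, so check against stained sections of the pilot core.

If contrast is still inadequate, enlarge the step itself. Against air it is roughly 1.35 − 0 = 1.35 g/cm³, three times as large, without any stain. This leads to freeze-drying:

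1. Work out acid strength, timings and settings on spares, using an ethanol-tolerant dryer.
2. Fix in formaldehyde and acidify with acetic acid.
3. Wash with phosphate-buffered saline and then ultrapure water, since salts would remain after drying.
4. Dehydrate in ethanol, snap-freeze and lyophilise until mass stabilises.
5. Secure in a dry, closed, thin-walled holder and scan. Exclude wax and glue, which would refill the pores.
6. Rehydrate, embed in paraffin and section for H&E and immunostaining, aligning by vessels and allowing for deformation.

Architecture is largely conserved, but lengths can fall to two-thirds, giving (2/3)³, or about 30%, of the volume. Support is sparse and confined to liver, and superiority over optimised paraffin is untested. Measure shrinkage, look for cracks and ice damage, and validate each antibody on an adjacent, conventionally processed piece.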